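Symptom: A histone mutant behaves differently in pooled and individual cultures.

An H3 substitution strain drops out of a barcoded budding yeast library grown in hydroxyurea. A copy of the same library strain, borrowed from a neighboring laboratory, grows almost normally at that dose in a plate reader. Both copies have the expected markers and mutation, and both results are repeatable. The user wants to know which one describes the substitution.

Possible cause: The assays may differ in sensitivity, but the stocks may also differ in ploidy or secondary mutations. Marker checks and histone sequencing reveal neither, and more replicates simply measure the same stocks again.

Remedy:

1. Run both copies on a flow cytometer with haploid and diploid DNA standards before attempting a backcross. A diploidized copy still mates, but yields many dead spores.
2. Transform the marked allele into a fresh haploid with one H3-H4 locus intact and the other replaced by a different marker.
3. Select the incoming marker, screen for loss of the old one, and confirm by flanking PCR and sequencing.
4. Cross in the second locus deletion. Make the wild-type control by the same route.
5. Confirm haploidy, freeze promptly, and record growth curves for several independent isolates with and without hydroxyurea.

Interpretation: Let the rebuilt strains decide. Even strong sensitivity can disappear, and growth can also worsen. Credit the substitution when the effect recurs and segregates with it. Disagreement with an old stock does not identify the cause, since strain background can matter too.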